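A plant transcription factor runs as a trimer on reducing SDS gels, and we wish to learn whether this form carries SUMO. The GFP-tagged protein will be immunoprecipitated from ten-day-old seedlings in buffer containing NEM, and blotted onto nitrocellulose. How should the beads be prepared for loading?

The familiar worry is that proteases will remove SUMO during extraction, but NEM guards against that. More important is that the subunits stay joined during detection. Probes need access to their sites, so a covered or distorted target seems scarce. Malaria parasites in aldehyde-fixed mosquito guts, for example, can escape one surface antibody altogether, probably because fixation alters its site. Here, neighbouring subunits might obstruct the antibody, making a modified trimer look unmodified.

SDS-resistant kinase oligomers can conceal SUMO on a blot while other antibodies still detect them. For this trimer that is a suspicion, to be tested by releasing monomers. Prepare one portion as usual, and incubate others in reducing 2× SDS loading buffer, initially for 5, 15, 30 and 60 minutes at 95°C. Use anti-GFP to find the shortest treatment that converts nearly all trimer to monomer. Probe this beside the usual preparation, looking for a new SUMO band that also carries GFP.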